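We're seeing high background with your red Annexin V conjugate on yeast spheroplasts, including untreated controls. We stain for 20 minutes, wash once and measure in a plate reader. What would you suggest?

The likeliest cause is damage during spheroplasting. Annexin V enters leaky cells and binds phosphatidylserine on the inside, and a plate reader adds those cells and their debris to the total. Keep 1.2 M sorbitol in every solution, including the binding and wash buffers, use the shortest digestion that works, spin at about 500 to 1,000 g and resuspend gently with wide-bore tips.

Next is leftover free conjugate, since one wash can leave plenty behind. Wash two or three times and try half and a quarter of your current amount. Keep about 2.5 mM calcium chloride in the washes and reading buffer, because binding reverses without it, and use HEPES, as phosphate precipitates calcium.

The third possibility is autofluorescence or scatter. Use black plates, wash away all growth medium and match cell densities. If your strain is ade2, grow it with extra adenine to suppress the red pigment.

To tell these apart, run one plate with buffer alone, unstained spheroplasts, stained spheroplasts, the supernatant from that final stained suspension, and a sample stained and washed with 5 mM EDTA in place of calcium. A bright supernatant means insufficient washing, while bright unstained cells mean autofluorescence or scatter. Signal above unstained that survives EDTA suggests sticking or aggregates, so spin the stock and add 0.5% BSA. Also check an aliquot under the microscope with SYTOX Green, which is easier than PI to separate from a red conjugate. Many green cells in the untreated sample point to preparation damage.

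Some background may be real binding, since untreated budding yeast can expose phosphatidylserine at bud scars. To check your strain, add Calcofluor white to that aliquot and look for Annexin patches on the ring-shaped scars.

If background stays high, switch to flow cytometry or microscope counts, where you can exclude debris and score only cells that are Annexin positive and SYTOX negative. If scars stain, use the microscope and count only cells with patches outside the rings. Keep patches on solid Calcofluor spots, since wounds also collect chitin.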